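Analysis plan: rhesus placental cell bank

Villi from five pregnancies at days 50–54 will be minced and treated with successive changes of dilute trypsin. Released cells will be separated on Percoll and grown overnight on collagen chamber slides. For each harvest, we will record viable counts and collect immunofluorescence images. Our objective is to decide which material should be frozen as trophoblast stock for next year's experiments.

In early rhesus villi, the most plentiful and purest trophoblasts can emerge late in mild trypsin digestion. Early harvests may be dominated by unidentified cells expressing both cytokeratin 7 (CK7) and vimentin, so stopping at three rounds risks banking the wrong population.

We will therefore complete eight rounds. The primary comparison, paired within placenta, will be rounds 1–3 (the first 50 minutes) against rounds 4–8 (minutes 50–200).

After 24 hours of culture, we will stain CK7, vimentin and nuclei together and score 100–200 cells per field. Purity will equal 100 × (CK7-positive cells − double-positive cells) / total nuclei. CK7 alone could make the pools appear equally good. Vimentin-only cells will be reported separately to detect stromal carryover, which we expect to be slight after Percoll and attachment.

The late pool is the intended stock, provided it reaches 90% purity with adequate yield, attachment and recovery from a test thaw. Because the best boundary is unknown, we will assess every round individually for the first placenta and fix the pools accordingly.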